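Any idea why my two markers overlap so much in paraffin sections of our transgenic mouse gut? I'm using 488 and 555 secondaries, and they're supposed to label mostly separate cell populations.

My best bet is autofluorescence, which is strong in both channels in paraffin gut. Image an unstained section, a secondary-only section and each single stain (with both secondaries) at identical settings.

- If the unstained section glows, especially in red cells, Paneth granules or macrophages, try TrueBlack or Sudan Black and move the weaker marker to 647.
- If signal needs only the secondaries, anti-mouse is probably binding endogenous immunoglobulin. Use a mouse-on-mouse block or another primary host.
- If a single stain appears in both channels, omit the mismatched secondary. Disappearance means cross-reactivity, so use cross-adsorbed secondaries and different primary hosts. Persistence means bleed-through, so image sequentially with narrower filters.

If your transgene includes a strongly expressed green or red reporter, it may still fluoresce after wax, though this varies between reporters and labs. Check unstained transgenic against wild-type, both given your usual retrieval, and move the affected marker to 647 if only the transgenic glows. If everything is clean, use confocal slices to distinguish stacked cells from real coexpression.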